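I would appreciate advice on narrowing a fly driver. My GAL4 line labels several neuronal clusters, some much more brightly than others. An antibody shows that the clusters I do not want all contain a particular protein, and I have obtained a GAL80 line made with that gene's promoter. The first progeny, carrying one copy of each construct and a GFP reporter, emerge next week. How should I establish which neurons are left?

Treat the antibody map as provisional, because it can overstate what GAL80 removes. GAL80 has to bind GAL4, and a strongly driven cluster may have more than it can inhibit. Expect loss in moderately driven, antibody-positive cells, retention in antibody-negative cells, and possible escape in the brightest. Then image those exact progeny beside siblings without GAL80, identifying cells by co-staining and scoring fibres as well as somata. If unwanted cells persist, add another GAL80 copy or one specific to them, and reimage. Use only the observed pattern to interpret later experiments.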